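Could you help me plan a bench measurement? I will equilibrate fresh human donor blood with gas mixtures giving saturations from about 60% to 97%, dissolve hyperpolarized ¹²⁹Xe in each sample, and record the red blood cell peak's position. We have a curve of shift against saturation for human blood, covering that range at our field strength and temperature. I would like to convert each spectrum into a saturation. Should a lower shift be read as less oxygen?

Yes, read it that way. In human blood, the red blood cell shift rises with saturation, so a lower shift means a less saturated sample.

That reading goes wrong when the curve is carried over to the lungs of healthy ventilated pigs. Their shift falls as oxygenation rises, and it goes on falling after arterial blood is saturated. Your samples are human, however, and they lie within the range and conditions that your curve covers.

1. Hold each sample at the calibration temperature, and keep air out while adding the xenon.
2. Fit the red blood cell and plasma peaks, using the same frequency reference as the calibration.
3. Read off the saturation that corresponds to each fitted shift, following the curve itself without substituting a straight line.
4. Convert the upper and lower confidence limits of the shift in the same way, and allow for the curve's own uncertainty.

You need no new calibration or extra high-oxygen series for this job. Go ahead with the human curve you have.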